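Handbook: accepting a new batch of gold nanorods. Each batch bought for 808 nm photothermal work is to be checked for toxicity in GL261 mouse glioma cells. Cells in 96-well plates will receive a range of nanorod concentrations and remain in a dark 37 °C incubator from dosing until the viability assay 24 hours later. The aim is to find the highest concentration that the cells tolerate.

Run an ordinary concentration series against vehicle-treated wells. Laser power needs its own titration when cells are to be irradiated at 37 °C, because some mouse glioma and melanoma cultures are injured there by 808 nm exposures that spare their viability at room temperature. These plates stay in the dark, so the laser cannot contribute to any loss.

1. Seed all wells evenly, so that differences in signal reflect the treatment.
2. Add serial dilutions of the nanorods to replicate wells, with matching vehicle in the controls. This separates the effect of the batch from that of its diluent.
3. Prepare cell-free wells at each concentration, because gold nanorods absorb light and can distort optical assays.
4. After 24 hours, wash and assay all wells alike, so that handling does not bias the comparison.
5. Subtract the matching blanks and divide by the corrected vehicle signal, which puts batches on a common scale.

Attribute any reproducible decline to the nanorod preparation, and approve the batch for use at concentrations below it.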